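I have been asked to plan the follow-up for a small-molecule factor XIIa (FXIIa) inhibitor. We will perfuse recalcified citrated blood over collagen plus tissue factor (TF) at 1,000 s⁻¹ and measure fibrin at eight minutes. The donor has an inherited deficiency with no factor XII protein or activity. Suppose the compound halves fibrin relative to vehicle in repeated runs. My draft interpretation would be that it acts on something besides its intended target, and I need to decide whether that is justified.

With ordinary donor blood, I would resist that interpretation. Under these flow conditions, FXIIa supplies part of the drive to form fibrin even on immobilised TF. Blocking it with corn trypsin inhibitor (CTI) takes away a larger absolute amount of fibrin on collagen/TF than on plain collagen, where little forms. Labs differ on this, so I would check it in our chamber, but I could not call a compound off-target merely for working on TF.

This donor has no factor XII, though, and so cannot make FXIIa. Whatever links FXIIa to fibrin on TF in normal blood, the compound has no intended target in this sample. A reproducible reduction must come from another action, and the usual reading is right.

My steps will be these.

1. I will split the donation between citrate tubes containing compound and tubes containing the same amount of vehicle, so that solvent cannot explain a difference.
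2. I will coat 2 µL spots of collagen I at 50 µg/mL and overlay them with 500 pM TF, using one batch throughout.
3. I will recalcify and perfuse each condition in duplicate, alternating the order so that sample age does not track treatment.
4. I will record vehicle fibrin and the absolute reduction, to show that the halving stands clear of background and of scatter between runs.
5. I will test the compound against purified thrombin, factor Xa, factor XIa and TF/factor VIIa, and review platelet deposition, to look for what else it affects.

There is no need to establish the CTI response in normal blood before interpreting this sample. If the supposed reduction appears, I will report off-target activity at that concentration and send the compound for selectivity profiling.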